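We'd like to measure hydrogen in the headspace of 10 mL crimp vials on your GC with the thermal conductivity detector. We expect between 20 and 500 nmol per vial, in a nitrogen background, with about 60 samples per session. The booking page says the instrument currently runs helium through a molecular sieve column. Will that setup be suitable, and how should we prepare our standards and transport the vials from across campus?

Molecular sieve is the right column, but the carrier should be changed to argon or nitrogen. Hydrogen and helium have similar thermal conductivities, so helium gives a weak, sometimes inverted peak. Nitrogen also hides your background gas.

Your range is roughly 50 to 1,200 ppm in 10 mL of headspace. The low end needs checking, so request the changeover and a trial with a 20 nmol standard before committing samples.

1. Prepare standards in identical vials, matching liquid volume, temperature and pressure. At room temperature, 1% hydrogen in nitrogen contains about 0.41 nmol/µL, so 50, 125, 250, 500 and 1,250 µL cover your range. Withdraw an equal volume first, and include blanks.
2. Use thick butyl stoppers, since silicone leaks hydrogen.
3. Stop any reactions, then carry vials at ambient temperature, inverted if they contain liquid. Measure the same day, and bring standards along to reveal losses.
4. Start with 250 to 500 µL injections from a locking gas-tight syringe, with the column near 40 °C. Repeat a standard every ten samples and bring spare inlet septa.

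Allow five to six hours, plus time for the baseline to settle, ideally overnight. If helium must stay or sensitivity falls short, look for a GC with a pulsed discharge or reducing gas detector.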